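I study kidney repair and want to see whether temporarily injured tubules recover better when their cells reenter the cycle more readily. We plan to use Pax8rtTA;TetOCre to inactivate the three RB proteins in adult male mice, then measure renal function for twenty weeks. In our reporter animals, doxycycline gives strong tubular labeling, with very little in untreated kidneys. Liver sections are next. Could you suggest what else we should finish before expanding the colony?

Your biggest risk is in the chest. This transgene combination can recombine thymic epithelial cells in animals that never receive doxycycline, whichever organ you mean to study. Without RB family restraint, E2F activity and Foxn1 rise, and the thymus may expand enough to obstruct breathing well before your twenty weeks are over. Quiet kidneys cannot exclude this.

1. Add thymus to your panel, along with any other tissue where RB loss could plausibly cause illness.
2. Harvest that panel from about six reporter males on your induction schedule and six equally old males that were never dosed.
3. Identify thymic epithelium in sections by keratin staining, and express labeled cells as a proportion of that compartment alone. Otherwise, the many lymphocytes will hide the signal.
4. If it is labeled, run a small group of true mutants under both conditions to your final time point. Check for labored breathing, and weigh and section their thymi alongside those of Cre-negative brothers.
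5. If the thymus overgrows, shorten the experiment or validate a different tubule driver. Less doxycycline will make no difference to this leak.

The leak has been little studied, so rely on your own counts for its extent.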